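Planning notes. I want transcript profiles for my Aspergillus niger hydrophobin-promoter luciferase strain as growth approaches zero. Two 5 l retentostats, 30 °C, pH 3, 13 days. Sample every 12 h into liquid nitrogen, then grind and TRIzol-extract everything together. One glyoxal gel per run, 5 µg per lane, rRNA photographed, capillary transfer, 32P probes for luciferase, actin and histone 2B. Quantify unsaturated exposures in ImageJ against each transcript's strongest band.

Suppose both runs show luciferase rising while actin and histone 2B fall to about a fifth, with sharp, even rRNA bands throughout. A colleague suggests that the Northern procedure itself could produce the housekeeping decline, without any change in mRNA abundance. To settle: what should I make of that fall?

My bands report how much intact, probe-matching RNA reached the membrane from 5 µg of total RNA, which is mostly ribosomal. If actin and histone mRNA were really constant, I would need to lose four fifths of their signal specifically in late samples.

Could degradation or poor transfer do that? I extracted everything together, and the rRNA is sharp and even. The gel photograph doesn't prove even transfer, but a fivefold gradient would have to recur on both blots while luciferase rose in those same lanes. That seems very unlikely. Probe activity and exposure affect a whole blot, and scaling to the strongest band preserves ratios.

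Could my denominator mislead me? A fivefold rise in rRNA per cell would mimic the fall, but ribosome content generally drops as growth slows. That would make me underestimate the decline per unit biomass.

I would therefore read this as a real, roughly fivefold decrease in actin and histone 2B mRNA relative to total RNA, as expected when tip growth and DNA replication wind down. The procedure is not a credible explanation. I would report all three transcripts against rRNA, since normalising to either housekeeping gene would inflate the luciferase rise about fivefold.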